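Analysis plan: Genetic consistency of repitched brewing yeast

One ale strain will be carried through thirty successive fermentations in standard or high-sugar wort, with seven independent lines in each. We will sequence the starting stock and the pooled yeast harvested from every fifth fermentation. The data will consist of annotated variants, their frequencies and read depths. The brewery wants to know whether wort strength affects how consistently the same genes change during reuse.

The primary analysis will use mutations detected in at least two harvests of the same line, and a companion analysis will use all mutations. Both are needed because similarity will be measured as J = |A∩B| / |A∪B|, where A and B are two lines' mutated genes. Genes hit fleetingly in one line increase the denominator alone, so a wort that yields more passing variants or miscalls can appear less consistent. Such calls can exceed a frequency cutoff, and subtracting chance overlap does not remove them.

**Preparation.** We will discard ancestral, synonymous and low-frequency variants, then tally the harvests containing each remaining mutation in each line. Only afterwards will mutations be grouped into the two gene sets, so that different single detections in one gene cannot qualify it as persistent. Fixation will not be required.

**Diagnostics.** For every line, we will count genes represented only by single detections and examine whether that count follows wort, coverage or sequencing batch.

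**Comparison.** In both analyses, the effect will be mean J among standard lines minus mean J among high-sugar lines. We will obtain P values by reassigning wort labels to whole lines, because each line contributes to several pairs.

**Interpretation.** The two effects will be reported side by side. An effect that falls towards zero, together with more discarded genes in the less similar group, will be provisionally attributed to transient calls. An effect that remains cannot be due to them alone. Statements about lasting change will come from the primary analysis.

**Limits.** Mutations new to the thirtieth harvest cannot be seen twice, so we will rerun the comparison with the high-frequency ones restored. Sampling every fifth harvest may exclude real adaptations, and persistence does not demonstrate selection. There is little evidence on how large the dilution usually is, so our paired analyses will gauge it for these lines.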